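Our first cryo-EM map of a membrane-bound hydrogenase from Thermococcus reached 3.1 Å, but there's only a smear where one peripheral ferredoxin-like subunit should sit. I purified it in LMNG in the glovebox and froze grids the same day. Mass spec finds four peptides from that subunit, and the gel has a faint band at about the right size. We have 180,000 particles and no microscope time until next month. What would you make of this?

Most likely the subunit is present on only some particles, given the faint band, although it may also be mobile. Four peptides establish presence but say little about occupancy.

Your existing data should distinguish these. Put a generous soft mask around the smear, subtract the core, and run 3D classification without alignment in RELION, trying four to six classes and T values of 10 to 40. Full and empty classes indicate loss, while shifted density indicates motion. Refine the best class with the core restored. Even 30,000 particles could let you dock an AlphaFold model, using any iron-sulfur clusters as landmarks.

If occupancy is low, check your purification fractions for the lost subunit, shorten the prep, and try 0.5 to 1 mM BS3 in HEPES before freezing next month's grids. Any hydrogen in your glovebox can reduce the enzyme and might loosen the subunit. That's unproven, so purify half a batch in air and compare subunit ratios. Air can damage the active site, so use that sample only for subunit contacts.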